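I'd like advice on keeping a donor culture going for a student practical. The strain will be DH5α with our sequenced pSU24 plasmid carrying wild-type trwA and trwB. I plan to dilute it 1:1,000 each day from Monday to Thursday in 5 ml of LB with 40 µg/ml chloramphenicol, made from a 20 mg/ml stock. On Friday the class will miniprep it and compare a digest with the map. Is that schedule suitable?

Yes, and you can keep your chloramphenicol concentration. What decides it is the allele. Plasmids of this kind with trwB K136T or K275A, like those with paired oriTs, can take up 1.3 kb of IS10 ahead of cat and should be grown at 10 µg/ml. Yours has wild-type trwB, and that construct keeps its size at 40 µg/ml.

Here is how I would run the week.

1. Streak the frozen stock on 40 µg/ml chloramphenicol in time to have fresh colonies on Monday. Put aside some of the sequenced DNA for the class to use as a reference.
2. Prepare 50 ml of LB with 100 µl of your 20 mg/ml stock, which gives 40 µg/ml. Refrigerate it between uses.
3. On Monday morning, inoculate one colony into 5 ml and shake it at 37 °C. Make the first transfer that evening, once it is turbid.
4. For each transfer, add 5 µl of culture to 5 ml of fresh selective broth. Keep the previous tube in the refrigerator until the new one has grown, in case of a missed inoculation.
5. On Thursday, inoculate one tube for each student pair and a couple of spares, making more broth if needed. Time these to grow for about sixteen hours.
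6. On Friday, have each pair pellet its culture and carry out the miniprep. This vector yields less than a pUC plasmid, so a small elution volume helps.
7. Digest about 300 ng with the enzymes chosen from your map. Run it beside a ladder, uncut plasmid and the digested reference, so that students can recognize incomplete cutting and check that their fragments add up to the mapped length.

Pour the plates and make the broth at 40 µg/ml, and follow the schedule you proposed.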